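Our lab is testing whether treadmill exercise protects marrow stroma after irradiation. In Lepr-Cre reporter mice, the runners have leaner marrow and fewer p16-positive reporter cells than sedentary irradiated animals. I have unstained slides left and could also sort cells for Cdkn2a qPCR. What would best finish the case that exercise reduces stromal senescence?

Use the slides, because runners may simply have fewer stromal cells becoming fat. Adipocytes retain the reporter and carry most lineage p16 after repeated ablation, though irradiation may differ. They mostly disappear during sorting, so qPCR would miss this explanation.

Co-stain p16, perilipin and LepR, checking nuclei in z-stacks. In every animal, count adipocytes and perilipin-negative LepR-positive stroma separately, then calculate each type's p16-positive percentage. A lower stromal percentage in runners supports your claim. If only adipocyte numbers fall, report reduced marrow fat.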